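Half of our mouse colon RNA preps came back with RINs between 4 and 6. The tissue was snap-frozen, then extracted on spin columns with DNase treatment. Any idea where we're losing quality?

Most likely you're losing it just before freezing or as the tissue thaws on its way into lysis buffer. With half the preps fine, handling is a better suspect than the kit.

1. The tissue thaws before it is homogenised. Keep it on dry ice, skip weighing at room temperature, and homogenise each piece immediately in RLT or equivalent with 10 µL/mL fresh beta-mercaptoethanol.
2. Dissection takes too long. Kill one mouse at a time, take the colon first, flush with ice-cold PBS, and freeze small pieces within about five minutes.
3. The pieces are too large for rapid lysis. Use 10 to 20 mg in 600 µL, with a bead mill or rotor-stator.
4. The DNase step causes damage, mainly if you heat-inactivate it. Use on-column digestion instead.

First, compare RINs against dissection order, extraction batch and treatment group, since inflamed colon can yield poorer RNA. Then re-extract spare tissue from two bad and two good samples, pulverised under liquid nitrogen and tipped straight into lysis buffer. If the bad ones recover, the problem is extraction. If they stay bad, it probably happened during collection or storage.

If columns remain inconsistent, homogenise in TRIzol and column-purify the aqueous phase. Your existing preps should still suit random-primed qPCR with short amplicons or rRNA-depletion sequencing, provided quality is balanced across groups.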